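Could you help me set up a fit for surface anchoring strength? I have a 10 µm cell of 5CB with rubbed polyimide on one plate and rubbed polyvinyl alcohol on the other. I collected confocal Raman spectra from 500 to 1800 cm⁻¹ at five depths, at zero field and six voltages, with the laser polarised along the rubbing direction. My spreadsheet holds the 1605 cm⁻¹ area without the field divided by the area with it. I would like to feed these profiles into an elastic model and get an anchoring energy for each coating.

Most people would fit the spreadsheet directly, adjusting two anchoring energies until the curves match. That risks fitting the microscope's behaviour as surface physics. Switching 5CB changes its refractive index, which moves and distorts the focus while the stage stays still. The resulting signal change varies with both depth and voltage, so it survives an off/on division and can account for most of an apparent difference between coatings.

Rebuild the input first.

1. Integrate two baseline-corrected bands in every spectrum: S at 1605 cm⁻¹ and N at 625 cm⁻¹. The latter is insensitive to polarisation and comes from the same sampled volume.

2. Confirm this by rotating the laser polarisation on a uniformly aligned, untwisted cell. S should oscillate while N stays flat. If N depends on orientation, the correction fails.

3. For every depth and voltage, calculate R = (S_off/N_off)/(S_on/N_on). This is the step that matters most. Your existing ratio equals R multiplied by N_off/N_on, so plot that optical factor too. Its size has to be measured in your own cell.

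4. Propagate the noise. For independent errors, the fractional uncertainty in R is the square root of the sum of the four squared fractional uncertainties.

5. Examine S_off/N_off separately for differences in initial ordering. At the highest voltage, check that spectra at 0° and 90° polarisation coincide, as they should if the molecules point along the viewing axis.

6. Establish your depth resolution. If you repeat the scans, use a thin coverslip and a small pinhole. A polarisation-insensitive marker in the coating can locate the interface, but keep 625 cm⁻¹ as the denominator.

7. Fit R, averaging the model's predicted intensities over your depth response before forming ratios.

Only differences that survive in R support different reorientation. Normalisation cannot sharpen the depth profile, so a thin anchored layer may remain invisible, and your fit may give only bounds on the anchoring energies.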